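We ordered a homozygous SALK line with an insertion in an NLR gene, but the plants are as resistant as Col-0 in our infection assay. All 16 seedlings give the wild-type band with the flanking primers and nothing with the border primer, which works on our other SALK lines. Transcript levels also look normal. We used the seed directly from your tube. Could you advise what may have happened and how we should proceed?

Your results indicate that these plants are wild type at this locus, so the infection assay hasn't yet tested your gene. The likeliest explanation is a mislabelled or wrongly classified stock, which could well be an error at our end. Ordinary segregation would be very unlikely to give 16 wild types.

Please check on T-DNA Express that your primers flank the insertion for this exact SALK number, and try the border primer with each flanking primer. Then send us the order number, a photo of the tube and your gel so that we can investigate the lot and look for a verified replacement. Keep the remaining seed.

Meanwhile, I'd order the original segregating line and an independent allele, ideally exonic. Identify homozygotes by PCR, since kanamycin resistance is often silenced in SALK lines.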